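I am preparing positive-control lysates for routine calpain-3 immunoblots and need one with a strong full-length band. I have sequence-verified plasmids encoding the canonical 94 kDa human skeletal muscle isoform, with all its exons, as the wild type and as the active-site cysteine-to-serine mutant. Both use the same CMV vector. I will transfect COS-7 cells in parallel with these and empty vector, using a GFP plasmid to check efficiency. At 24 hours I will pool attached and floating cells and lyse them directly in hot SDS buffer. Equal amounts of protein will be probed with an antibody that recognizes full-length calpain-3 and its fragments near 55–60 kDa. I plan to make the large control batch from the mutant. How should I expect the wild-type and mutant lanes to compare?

The two constructs should be transcribed and translated at similar rates, since they share a vector and differ at one residue. What happens to the protein afterward is very different. Calpain-3 with its IS1 and IS2 insertions cleaves itself readily, without needing a deliberate calcium stimulus, and your full-exon construct contains both. COS-7 cells also lack the muscle sarcomere environment that helps hold the enzyme stable.

Autolysis works on a scale of minutes, while you are allowing a day for expression. At harvest, the intact wild type will therefore represent mostly recent synthesis, with the rest already cut or degraded. Hot SDS will stop cleavage during extraction, but it cannot reverse what happened in the living cells. Replacing the catalytic cysteine with serine removes that route of loss, so the mutant can accumulate over many hours.

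Could something else cut the mutant? Active calpain-3 can cleave inactive molecules, but you are transfecting the plasmids separately, and these kidney-derived cells should supply little or none. Other cellular proteases may produce minor fragments, though they are unlikely to keep pace with CMV-driven expression. The substitution should neither shift the band visibly nor appreciably affect recognition by this antibody.

Wild-type expression might detach some cells, but pooling the floaters keeps them in the sample. GFP will reveal a generally poor transfection, and the empty-vector lane will identify background bands. A weak wild-type band at 94 kDa would therefore be no reason in itself to suspect the plasmid, particularly with fragments below it.

Expect a strong 94 kDa band with little fragment signal in the mutant lane, and a faint or even undetectable full-length band in the wild-type lane, with most of its signal near 55–60 kDa. The wild-type total may also be lower, because the fragments are themselves degraded. I am confident about the direction of that difference, though less so about its size. The mutant is the right source for your large batch, so go ahead.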